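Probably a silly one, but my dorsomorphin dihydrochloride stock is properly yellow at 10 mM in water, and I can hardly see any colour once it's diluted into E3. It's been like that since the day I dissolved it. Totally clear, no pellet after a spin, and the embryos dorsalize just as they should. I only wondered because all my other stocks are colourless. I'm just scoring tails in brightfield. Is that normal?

Yes, that's normal. Dorsomorphin dihydrochloride is a yellow compound, so a 10 mM stock looks distinctly yellow. At a typical working concentration of 10 μM you have diluted it a thousandfold, which leaves too little colour to see in a dish.

A clear solution, no pellet and the expected dorsalization all say that your stock is dissolved and active, and any faint tint won't affect scoring tails in brightfield.

Carry on as you are, keeping the stock in small aliquots at −20°C away from light. Give each one a quick mix after thawing so that the dose stays consistent.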